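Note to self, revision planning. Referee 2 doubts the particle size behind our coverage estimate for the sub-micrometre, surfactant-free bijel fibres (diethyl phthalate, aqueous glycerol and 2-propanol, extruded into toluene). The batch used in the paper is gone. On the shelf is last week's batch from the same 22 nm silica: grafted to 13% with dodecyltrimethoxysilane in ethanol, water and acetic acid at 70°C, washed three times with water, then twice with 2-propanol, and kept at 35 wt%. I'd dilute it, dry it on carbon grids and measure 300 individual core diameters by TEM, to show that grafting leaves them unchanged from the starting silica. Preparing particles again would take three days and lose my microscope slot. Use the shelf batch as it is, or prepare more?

Compared with the starting silica, the shelf batch has been heated in acid, washed, moved into 2-propanol and stored concentrated for a week. We need to know whether any of that, apart from the grafting, could change a core diameter.

Dissolution or ripening would, but silica dissolves very slowly in mildly acidic water and ethanol, and is practically insoluble in 2-propanol. The hot step and washes are part of the preparation anyway, so fresh particles would share them. Leftover silane could keep condensing during storage, but five washes should have removed most of it, and a sparse dodecyl layer contributes little TEM contrast.

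Aggregation is more plausible, since partly hydrophobic particles have been through water and then sat at 35 wt%. That could spoil a light scattering measurement or a new fibre extrusion. We are measuring individual cores, however, and those keep their size within a cluster. Drying produces clusters even from fresh dispersions, and dilution should leave plenty of clear outlines. The images will not establish how well the particles were dispersed in the fibres, but that is not our claim.

Does it matter that this isn't the paper's batch? A new preparation wouldn't be either. Both come from the same silica, which sets the core size, so three more days would buy no closer link to the original.

The comparison itself could trip us if we set our TEM mean against a nominal 22 nm. Supplier sizes often come from surface area or scattering, and a difference in method could look like an effect of grafting. Measuring both materials the same way removes that risk.

I am confident we should use the shelf batch as it is and keep the slot, with a grid of the ungrafted silica imaged at the same magnification in that session.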